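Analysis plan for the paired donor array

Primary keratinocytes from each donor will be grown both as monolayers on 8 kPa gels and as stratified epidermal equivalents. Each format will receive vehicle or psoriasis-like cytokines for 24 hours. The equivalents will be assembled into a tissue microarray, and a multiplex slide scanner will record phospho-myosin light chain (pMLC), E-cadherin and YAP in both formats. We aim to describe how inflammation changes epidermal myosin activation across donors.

The primary outcome will come from the stratified equivalents alone. For each donor and format, we will calculate R = treated mean pMLC / vehicle mean pMLC, subtracting background first. We will summarize log R across donors with two-sided confidence intervals.

We predict R above one in monolayers and below one in equivalents. Gel softness does not remove the monolayer increase, so gel values will never replace missing tissue values. Formats will not be pooled, because opposing responses could cancel.

E-cadherin continuity and the background-corrected nuclear/cytoplasmic YAP ratio will be separate outcomes. We expect junction breakdown and YAP entry in both formats, so including either in a myosin activation score could disguise a tissue decrease. Secondary analyses will examine pMLC by layer and its continuity along cell borders.

Low pMLC will not be grounds for excluding a treated core. Stimulation will be judged by IL-36γ induction and the paired monolayer response.

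Our prediction derives mostly from immunostaining of an immortalized line. A pilot in primary cells will therefore check the direction and inform sample size. Conclusions will concern phosphorylation only, as the scanner does not measure tension.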